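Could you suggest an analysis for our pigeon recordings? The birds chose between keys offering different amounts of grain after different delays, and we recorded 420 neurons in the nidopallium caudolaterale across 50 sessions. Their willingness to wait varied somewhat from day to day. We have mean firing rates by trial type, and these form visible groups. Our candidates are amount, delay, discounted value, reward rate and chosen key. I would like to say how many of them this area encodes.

Settle the number with regression, adding variables while each explains at least another 5% of responses. Then ask which variables fit best. Cluster the centred, unit-length responses with spherical k-means, label each response by its nearest candidate, and compare the two partitions using adjusted mutual information. Report the best subset at each size.

Treat the overall peak as a conservative count. Discounted value correlates with reward rate, and changing patience broadens clusters, so distinct groups can merge. The shortfall has no established size, so gauge it by simulating known variables with your birds' variability.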